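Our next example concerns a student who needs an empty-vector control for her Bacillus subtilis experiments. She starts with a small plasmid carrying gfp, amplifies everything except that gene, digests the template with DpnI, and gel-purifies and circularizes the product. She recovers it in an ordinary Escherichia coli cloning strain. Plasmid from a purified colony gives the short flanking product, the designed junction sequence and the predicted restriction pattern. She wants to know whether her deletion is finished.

Most of you would read the junction, look over the digest and accept the plasmid, and here you would be right.

Recall when that kind of reasoning falls short. If you delete a chromosomal gene in B. subtilis by pMAD integration and excision, the recombination takes place in cells that carry the target. Some clones can acquire a copy at another locus, although we don't know how often. The junction looks perfect and the vector is gone, yet the gene remains. For those strains, you need a controlled PCR with both primers inside the deleted sequence before claiming a knockout.

Now look at where our student made her deletion. She made it in a tube, removed the template and put the product into a host that has no gfp of its own. There was no chromosomal integration or excision. Her claim concerns one small molecule, whose junction she has read and whose overall structure the digest confirms. She can freeze the clone and use the plasmid as planned.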